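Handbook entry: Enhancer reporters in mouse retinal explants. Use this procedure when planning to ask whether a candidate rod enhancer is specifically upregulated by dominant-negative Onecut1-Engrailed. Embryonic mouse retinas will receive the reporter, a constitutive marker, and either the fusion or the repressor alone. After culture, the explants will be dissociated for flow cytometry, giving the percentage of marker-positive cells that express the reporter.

The effector here is the same fusion that, in chick retina, raises several enhancers about 2- to 4-fold, including an unrelated bipolar-cell enhancer. That hasn't been established in mouse, but a few more reporters cost little, so include them.

1. Pick two or three enhancers from different non-photoreceptor cell types. One could stay flat and miss a shared rise, and a silent enhancerless vector gives no warning.
2. Use the candidates' backbone, and make sure each gives countable signal at harvest. Tiny baselines make ratios unstable.
3. Run them beside the candidates under both effectors, so that each has its own baseline.
4. Divide each reporter's mean percentage with fusion by its mean with repressor alone, which puts the responses on one scale.
5. Read the references first, because they decide the analysis. If all are flat, use the ordinary comparison. If they conflict, test important candidates by independent knockdown. If they rise together, start by trying the ratio of candidate to reference fold change, where a confidence interval wholly above 1 shows a greater rise. Withhold the label "specific" from any candidate they equal.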